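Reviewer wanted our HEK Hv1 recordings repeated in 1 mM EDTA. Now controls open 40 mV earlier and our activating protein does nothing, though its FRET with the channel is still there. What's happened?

EDTA has probably used up the shift your protein normally produces. In HEK cells, EDTA or EGTA alone can move Hv1 activation so far negative that even a bound activator adds nothing, so it is not a neutral control. How chelators do this is unsettled. Your FRET fits continued binding, although it reports only proximity and can also reflect membrane crowding.

The other serious possibility is that your protein was removing inhibitory trace zinc or a similar metal, and EDTA has now done that job. This experiment cannot distinguish the two. First check pH and free divalents, since EDTA alters both, although a pH error alone would need to be about one unit. Also compare full activation curves in plain bath, protein, EDTA and both together, because your old test voltage may now be on the plateau.

To separate the mechanisms, return to chelator-free bath and test human H140A, which binds zinc poorly. An undiminished response argues against zinc removal. Then look for extracellular loop mutations or chimeras that remove both activation and FRET, with an unrelated membrane protein as a FRET control. Interpret a lost response in the zinc-resistant H140A/H193A mutant cautiously, since H193 could also be part of your protein's binding site.

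You can also use a well-buffered zinc solution, titrated to restore the original activation voltage, with metal-buffering capacity well above the protein concentration. A response that returns with free zinc held constant argues against scavenging. Then incubate your original bath with the protein and remove it through a prerinsed ultrafilter. If the filtrate still activates and a mock filtrate does not, channel contact is unnecessary. Dialyse the protein first to exclude chelator carryover.

Show the reviewer the EDTA result alongside these controls. If they confirm scavenging, report it and revise the direct activation claim.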